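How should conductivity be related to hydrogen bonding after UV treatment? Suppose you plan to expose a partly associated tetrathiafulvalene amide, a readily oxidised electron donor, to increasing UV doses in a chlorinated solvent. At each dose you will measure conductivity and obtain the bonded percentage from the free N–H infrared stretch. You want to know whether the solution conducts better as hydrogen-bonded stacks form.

Check every dose for oxidation, and wherever it accompanies free N–H loss, plot bonding as an upper limit. In chloroform, illuminated alkyl triarylamine trisamides oxidise and gain some 20 percentage points of apparent bonding, although EPR finds only a few percent of radicals. Your donor might behave similarly. Oxidation can also raise conductivity by creating ions, so a convincing correlation need not involve new stacks.

1. Establish A₀, the integrated free N–H absorbance of the neutral, fully dissociated amide, scaled to your working concentration and path length.

2. Divide the solution for each dose, exposing one portion and shielding the other. Promptly collect FTIR, UV-Vis-NIR and conductivity data on both, matching their age and temperature.

3. Look for a colour change, near-infrared absorption and new infrared bands accompanying the N–H loss. The triarylamine markers lie near 1566 cm⁻¹ and 820 nm, but allow for different positions in your compound. A red shift alone does not establish bonding, since triarylamine oxidation products themselves absorb near 3200 cm⁻¹. Checking whether the new bands grow with the EPR radical count can help you assign them.

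4. Integrate the free N–H band to obtain A, and calculate α = 1 − A/A₀. If oxidation bands are absent and the normal stack bands grow to match the loss, read α as the bonded fraction. If oxidation bands accompany the loss, quote the dark value and say that bonding after exposure is no greater than the new α.

5. Do not deduct the radical percentage. That count does not tell you how much N–H absorbance oxidation removed.

6. Test for stacks separately. Small-angle scattering is a reasonable choice for large, persistent ones, though small aggregates may escape it.

For doses that show oxidation, plot conductivity against bonding with limit arrows, and describe UV-induced stacking only where the structural measurement supports it.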